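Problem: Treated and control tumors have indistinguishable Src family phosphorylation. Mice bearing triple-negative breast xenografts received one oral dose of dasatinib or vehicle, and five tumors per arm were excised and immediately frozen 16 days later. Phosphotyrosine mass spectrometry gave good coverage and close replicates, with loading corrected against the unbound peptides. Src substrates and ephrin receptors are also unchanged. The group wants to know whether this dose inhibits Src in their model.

Most people would first repeat the experiment with an earlier harvest, and that is correct here. Late tumors can retain reduced phosphorylation for one to three weeks when dasatinib has been given for weeks. These mice received a single dose, so recovery by day 16 is the ordinary expectation, and the flat profile says nothing about initial inhibition. Dose a new cohort, freeze treated and vehicle tumors about two to four hours afterward, and compare Src family activation sites and substrates between the arms.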